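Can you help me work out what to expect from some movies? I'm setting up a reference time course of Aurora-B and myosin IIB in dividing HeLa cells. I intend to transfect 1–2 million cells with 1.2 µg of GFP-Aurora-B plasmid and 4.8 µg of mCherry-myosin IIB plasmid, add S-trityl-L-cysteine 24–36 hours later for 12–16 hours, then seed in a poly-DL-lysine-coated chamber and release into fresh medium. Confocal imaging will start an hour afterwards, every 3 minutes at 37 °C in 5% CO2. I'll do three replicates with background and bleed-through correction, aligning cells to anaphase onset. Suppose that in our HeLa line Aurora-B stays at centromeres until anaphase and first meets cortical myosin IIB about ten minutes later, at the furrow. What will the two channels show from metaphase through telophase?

The main thing to weigh is whether tagged proteins expressed from plasmids will go where the native ones do. Aurora-B is positioned by its partners in the chromosomal passenger complex, and myosin IIB by assembly into cortical filaments, and both generally tolerate fluorescent tags. Excess protein mostly adds diffuse cytoplasmic signal, with aggregates or failed division in the occasional very bright cell. To mislead you, the fusions would have to occupy new sites or move at different times in ordinary, normally dividing cells, and there is little reason to expect that here.

S-trityl-L-cysteine washes out, allowing cells to build bipolar spindles and divide. They will do so at different times, which your alignment to anaphase onset handles. With 3-minute frames, a ten-minute interval spans three or four images.

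At metaphase, you should therefore see green centromeric dots along the plate, with red myosin around the cortex and in the cytoplasm. In the first frame or two of anaphase, green will leave the separating chromosomes for the central spindle, while red begins to concentrate at the equatorial cortex, still apart from it. At about 9–12 minutes, the signals will first overlap at the ingressing furrow. Through telophase, green will condense into the midbody, with the red ring tightening around it and then fading as constriction finishes.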